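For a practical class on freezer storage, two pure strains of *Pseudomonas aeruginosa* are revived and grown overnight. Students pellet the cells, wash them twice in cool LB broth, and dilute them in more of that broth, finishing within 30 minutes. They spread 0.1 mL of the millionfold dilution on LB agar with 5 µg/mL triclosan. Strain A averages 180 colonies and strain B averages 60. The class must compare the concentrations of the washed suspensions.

**1. When would such plates underestimate living cells?**

They can do so after about half an hour of handling in phosphate-buffered saline, which reduces colony formation on LB-triclosan unequally among strains.

**2. Does that concern apply to this class?**

It does not. Every wash and dilution used LB, which preserves recovery, so the ordinary calculation holds.

**3. What should the students report?**

Colonies × dilution factor ÷ plated mL gives 1.8 × 10⁹ CFU/mL for A and 6 × 10⁸ for B. Suspension A is about three times as concentrated.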